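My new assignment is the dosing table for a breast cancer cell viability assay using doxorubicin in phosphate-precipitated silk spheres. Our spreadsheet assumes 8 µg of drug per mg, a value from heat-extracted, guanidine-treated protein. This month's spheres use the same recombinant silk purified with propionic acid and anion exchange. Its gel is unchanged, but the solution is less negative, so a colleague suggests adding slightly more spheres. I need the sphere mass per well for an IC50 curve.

The charge ranking of dissolved silks can reverse when they assemble into spheres. With guanidine omitted, our acid material could give particles about twice as negative that carry upward of 50% more doxorubicin. Adding extra would then compound an unrecorded excess dose and could make my IC50 look falsely low. That expectation rests on sparse data, so I cannot use it as a correction factor.

I will prepare spheres from both stocks together, using one part silk to ten parts 2 M potassium phosphate at pH 8, and compare their zeta potentials in 10 mM NaCl. Then I will incubate 1 mg of each overnight with 1 ml of 25 µg/ml doxorubicin. Loading equals the fall in dissolved concentration multiplied by volume and divided by sphere mass. The mass per well is my target drug amount divided by that loading, provided I load the assay spheres identically.

Reprocessing the stock through precipitation and guanidine thiocyanate should restore the familiar size and surface, but would not validate the spreadsheet value. I also need to measure release separately before interpreting potency.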